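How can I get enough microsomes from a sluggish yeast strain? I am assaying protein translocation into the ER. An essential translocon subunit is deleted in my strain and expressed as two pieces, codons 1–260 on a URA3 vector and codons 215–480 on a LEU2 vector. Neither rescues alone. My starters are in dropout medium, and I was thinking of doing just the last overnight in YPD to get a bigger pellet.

Keep both uracil and leucine out of every culture, including that last overnight, and get your bigger pellet from more flasks. The cells need the subunit's function, which one repaired gene could provide. Recombination across codons 215–260 could create that gene, and YPD lets its owners shed a plasmid and multiply quickly. Your microsomes would then translocate misleadingly well. Continuous double selection can hold intact protein below detection, though the evidence is limited. Probe each batch for both pieces next to a full-length sample, and bin it if the full-size band appears.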